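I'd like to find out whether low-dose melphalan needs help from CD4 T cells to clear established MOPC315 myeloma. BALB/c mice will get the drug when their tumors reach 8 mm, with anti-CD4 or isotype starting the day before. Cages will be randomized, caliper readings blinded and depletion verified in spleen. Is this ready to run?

The inference rests on a single surface protein belonging to just one of the populations present. Such reputations are earned in particular tissues and states, and elsewhere an intervention may reach cells it was never meant for. In the worm C. elegans, a promoter used to confine gene silencing to neurons can switch on in the intestine with age, so a "neuronal" lifespan effect may originate in the gut.

Here the altered state is malignancy. MOPC315 derives from plasma cells but reportedly expresses CD4, and limited evidence suggests that anti-CD4 curbs it in vaccinated mice, probably by direct action. I suspect the same could happen during chemotherapy. The antibody would then replace some of the killing that it removed, and melphalan would appear to need no T cell help.

Because the depleting antibody may also be treating the tumor, stain for its target first. Use the same clone on your stock and on untreated 8 mm tumors, excluding dead cells and host lymphocytes. If the myeloma is positive, switch to a CD4-knockout derivative, checking that growth and melphalan response are preserved and that any direct antibody effect is gone. Until direct action is excluded, report an unchanged cure rate as leaving the role of CD4 cells undetermined.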